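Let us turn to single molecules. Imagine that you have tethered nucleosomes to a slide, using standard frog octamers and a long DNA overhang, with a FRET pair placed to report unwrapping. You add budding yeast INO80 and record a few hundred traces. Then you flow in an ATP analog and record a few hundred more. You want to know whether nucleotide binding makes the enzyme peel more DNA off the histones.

Overlay those histograms and you may wrongly answer no. Frog histones conceal this enzyme's nucleotide-driven shape change and slow its sliding about 45-fold, even though it still senses overhang length normally. The species of your histones is an experimental variable. So rebuild on the same DNA with yeast H2A, H2B and H3. You need all three, because the dimer and H3 are each worth about sevenfold. Frog H4 is an acceptable stand-in. Confirm that sliding speeds up, and then record both conditions again. With another remodeler, measure the effect before assuming it.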